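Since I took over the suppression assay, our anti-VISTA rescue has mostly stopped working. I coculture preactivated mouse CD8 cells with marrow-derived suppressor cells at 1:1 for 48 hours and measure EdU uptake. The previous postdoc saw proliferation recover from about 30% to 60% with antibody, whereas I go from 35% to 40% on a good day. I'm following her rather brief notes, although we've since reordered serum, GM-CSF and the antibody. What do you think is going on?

I suspect your suppressor cells have changed with the new GM-CSF or serum. Both affect what grows out of marrow, so cells can suppress just as strongly while relying more on nitric oxide or arginase than on VISTA. The antibody is a close second, particularly as your baseline has barely moved. Check its clone, concentration and format, which should be azide-free and low in endotoxin. Third is an unwritten step, so ask the postdoc about harvest day, adherent versus floating cells, T cell resting and density, and antibody preincubation.

First, stain the suppressors for VISTA, CD11b, Ly6C, Ly6G and CD11c, and compare with her old files. Then test old and new antibody on the same preparation, at her dose or about 10 µg/mL, with suppressor to T cell ratios of 1:1, 1:2 and 1:4. Include isotype controls and T cells alone, and gate EdU on live CD8s. If T cells alone reach only 40 to 45%, there is little to rescue, so fix their activation first.

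Rescue with only the old antibody implicates the new vial, while rescue at lower ratios means suppression was overwhelming blockade. If neither works, split one marrow harvest across old and new serum and GM-CSF, borrowing proven lots if necessary and matching GM-CSF by activity. Reserve whichever lots restore the effect.

Rescue might also depend on the CD8s' own VISTA, which they can lose overnight in dilute culture. Stain them from untreated wells and, if they are dim, try roughly 3 million/mL or more during resting and coculture.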